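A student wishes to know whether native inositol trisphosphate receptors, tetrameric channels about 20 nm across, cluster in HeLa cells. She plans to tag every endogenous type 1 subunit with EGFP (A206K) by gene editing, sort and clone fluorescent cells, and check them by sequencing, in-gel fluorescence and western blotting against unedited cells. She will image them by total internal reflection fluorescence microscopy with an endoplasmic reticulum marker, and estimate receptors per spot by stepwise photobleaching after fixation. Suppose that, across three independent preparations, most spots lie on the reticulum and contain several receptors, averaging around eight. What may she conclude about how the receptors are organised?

Let's start with what we actually count, which is fluorescent EGFPs within a diffraction-limited spot roughly 250 nm wide. With every type 1 subunit tagged, a lone receptor gives at most four bleaching steps, and eight receptors correspond to about 32 tags. The A206K substitution makes tag-driven association unlikely, while the gels and reticulum marker argue against free EGFP or unrelated fluorescence.

What would we see without clustering? Sparse, randomly placed receptors would give mostly spots of four steps or fewer, with occasional overlaps. To average eight receptors by chance, they would have to be so crowded that the reticulum glowed almost continuously. Distinct spots with dimmer reticulum between them are hard to explain that way. Fixation is also unlikely to gather scattered channels into groups of eight, and we have no antibodies to cross-link them.

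Could the counting mislead us? Early steps overlap when some 30 fluorophores bleach, so we would divide the starting intensity by the size of that spot's final steps. This also largely cancels differences in depth within the evanescent field. Dark EGFP and untagged type 2 or 3 subunits in mixed tetramers make us undercount. To turn single receptors into these spots, we would need roughly an eightfold overcount, so the uncertainty affects the exact number without threatening the finding.

She may conclude that most detected spots are small clusters of native type 1-containing receptors on the reticulum, averaging roughly eight each. Here, a cluster means receptors sharing a region a few hundred nanometres across. If we draw eight 20 nm channels touching, and then spread them over 200 nm, both drawings give nearly the same spot. Whether they touch or are held loosely on a scaffold would need super-resolution or electron microscopy.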